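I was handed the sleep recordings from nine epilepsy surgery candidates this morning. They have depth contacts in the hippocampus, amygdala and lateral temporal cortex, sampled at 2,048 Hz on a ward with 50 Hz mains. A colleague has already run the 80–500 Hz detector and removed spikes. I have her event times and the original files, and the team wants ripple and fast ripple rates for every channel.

What does a detection actually tell me? It shows that some energy entered the band. A short, strong burst at 70 Hz has a spectrum wide enough to manage that however steep her filter was, and it would pass spike rejection because it really oscillates. If I measure the filtered trace, or start searching at 80 Hz, I will call it a ripple. Normalizing to background won't rescue me. Something like a fifth of the list could be affected, so raw data and a low search floor matter most.

First, I'll cut one unfiltered second centered on each event. The filtered version will only supply a Hilbert envelope for timing.

Next, I'll compute a Stockwell transform, a sliding Fourier transform with a Gaussian window of standard deviation 1/f seconds, and read the power at the envelope maximum.

I'll search from 60 to 500 Hz, which our mains frequency allows. I'll also look above 500 Hz, where a peak would suggest a sharp artifact.

Then I need to show that each peak stands apart from slower activity. I'll find the minimum between 40 Hz and the peak, and the nearest local maximum below that minimum. Throughout the envelope's half-maximum width, trough/peak power must stay under 0.8 and peak/lower maximum over 0.5. Those cutoffs rest on little evidence, so I'll calibrate them on events I review by eye, using my own power scale.

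Each channel gets three rates: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz. I'll check for second peaks in case a ripple has a fast ripple riding on it.

Finally, I'll plot each patient's frequencies. If they bunch or stop abruptly at 60 Hz, I'll lower both floors as far as line noise permits. Borderline events get checked against raw cycle spacing. Gamma stays in the report, since it may mark epileptic tissue too, and dropping it isn't known to improve localization.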